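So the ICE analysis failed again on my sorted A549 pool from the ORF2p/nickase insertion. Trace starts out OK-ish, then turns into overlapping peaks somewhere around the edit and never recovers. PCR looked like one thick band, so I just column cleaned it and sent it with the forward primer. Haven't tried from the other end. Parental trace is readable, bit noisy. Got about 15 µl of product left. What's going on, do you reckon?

Most likely it's just a mixed pool. Unedited, inserted and indel alleles diverge at the edit, and ICE can't resolve cassette-sized insertions. Even sorted A549 cells can retain unedited copies.

Run 5 µl slowly on a 1.5–2% gel beside parental product. That thick band may hide several products, which you can cut out and sequence. If it's all parental size, the insertion allele may have amplified poorly, so repeat with a longer extension.

Send another 5 µl with the reverse primer. A clean read up to the edit supports mixed alleles, while noise throughout suggests nonspecific PCR, so raise the annealing temperature. If the trouble starts right after a poly(A) run, suspect slippage.

For a proper answer, sequence both junction PCRs or get nanopore amplicon sequencing, and quantify by ddPCR. If the first-strand junction carries extra template sequence or an unplanned A/T run, ORF2p may be priming on the poly(A) tail, so try lengthening a short primer binding site to about 30 nt.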